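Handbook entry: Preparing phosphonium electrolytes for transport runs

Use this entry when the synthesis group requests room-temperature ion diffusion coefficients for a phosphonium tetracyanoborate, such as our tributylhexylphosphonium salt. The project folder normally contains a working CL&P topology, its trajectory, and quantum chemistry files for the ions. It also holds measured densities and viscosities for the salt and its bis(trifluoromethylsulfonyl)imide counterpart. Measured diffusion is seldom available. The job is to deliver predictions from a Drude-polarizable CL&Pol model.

Most people would first keep the usual CHELPG charges and simply attach Drude particles. For tetracyanoborate, this can draw the anions into aggregates and cut the mobility of both ions by a factor of around four to seven, however well the original topology worked.

1. **Recalculate the anion charges.** Export the optimized anion's wavefunction and run an atomic dipole moment corrected Hirshfeld (ADCH) analysis in Multiwfn. This is the essential change. It partitions the density and represents atomic dipoles by compensating charges, avoiding a potential fit that may poorly determine interior atoms.
2. **Symmetrize the corrected values.** Equivalent atoms must behave alike, so average them and impose q_B + 4q_C + 4q_N = −1. Apply no charge scaling, because polarization will be explicit.
3. **Edit the topology, then add Drudes.** The conversion splits whatever charge it finds. Confirm that every core–Drude pair totals its ADCH value.
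4. **Scale Lennard-Jones well depths between cations and anions only.** Read the resulting coefficients yourself. Extending the scaling to like ions lowers density and can overshoot diffusion ten- to twentyfold.
5. **Examine the structure.** Compare anion–anion radial distribution functions before and after polarization, because growing short-range contacts reveal aggregation.
6. **Test density and mobility together.** Use measured diffusion when it exists. Otherwise, simulate the counterpart salt and check that the less viscous liquid diffuses faster. A correct ordering of cations is insufficient, since faulty charges can preserve it.
7. **Troubleshoot one input at a time.** For slow, clustered liquids, change only the anion charges to isolate their effect. For fast liquids with low density, revisit step 4.

This procedure rests on limited evidence for phosphonium tetracyanoborates at 298 K, and the mechanism is unsettled. For another anion with buried atoms, put both charge schemes through steps 5 and 6 before choosing.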